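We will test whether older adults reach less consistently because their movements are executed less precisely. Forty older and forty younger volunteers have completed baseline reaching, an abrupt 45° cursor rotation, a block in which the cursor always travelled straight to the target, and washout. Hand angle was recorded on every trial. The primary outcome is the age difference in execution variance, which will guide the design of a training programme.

The age comparison depends on allowing planning noise to vary. Fast-state noise appears to grow with that state's magnitude, and omitting this can inflate execution variance by roughly half. A group relying more on fast learning could therefore seem to execute worse, even with well-fitted mean curves.

**Model.** Hand angle will be y = cᵀx + v, with slow and fast states x = [x_s, x_f]ᵀ, c = [1, 1]ᵀ and Var(v) = σ². States will follow x_next = Fx + bu + gv + w, where u is required compensation, b holds error sensitivities, and Cov(w) = Q = diag(s², s² + κ²x_f²).

With diagonal retention matrix A, feedback trials use F = A − bcᵀ and g = (q−1)b. Zero-error trials use F = A, g = qb and u = 0. The anticipated fraction of execution noise, q, lies between zero and one.

**Estimation.** We will maximize each participant's likelihood using predicted state mean m and covariance P:

```
S = cᵀPc + σ²;  y ~ N(cᵀm, S)
K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
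P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

We will approximate x_f² by m_f² + P_ff and set K = 0 for missing trials.

**Selection.** We will compare AIC against two κ = 0 models, with execution variance either constant or σ² + λ²(previous error)². Because margins may be slight, we will emphasize residuals from each person's noise-free trajectory. Their variance and lag-one autocovariance, in 21-trial windows, will be averaged within groups and compared with identically processed simulations. Rising autocovariance after rotation indicates persistent planning noise. Falling autocovariance and a strong washout variance spike indicate error-dependent execution noise. Evidence for scaling is modest, so each age group will be checked separately.

**Outcome.** We will compare log σ² between groups under the supported model. If scaling wins, we will also report s², κ, q and trial-averaged fast planning variance. Finally, we will simulate groups with equal σ² and refit under every model to see whether misspecification alone could produce an age difference.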